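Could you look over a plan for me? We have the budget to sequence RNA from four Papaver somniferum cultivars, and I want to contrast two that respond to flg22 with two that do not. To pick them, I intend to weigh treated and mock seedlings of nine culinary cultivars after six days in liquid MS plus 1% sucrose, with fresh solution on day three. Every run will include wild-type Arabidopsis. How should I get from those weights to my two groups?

Change the screen before assigning groups. Your medium and feeding schedule make most responsive poppies look insensitive, so you could spend the budget on a contrast that does not exist. Arabidopsis responds under those conditions and will give you no warning.

1. Start seedlings on solid MS with vitamins and 1% sucrose for 2–5 days, under 16-hour days at 23–25 °C.
2. Treat them in 24-well plates with 5 µM flg22 or water, in 500 µL per well of liquid MS with vitamins and no sucrose.
3. Leave that liquid in place for all six days. Omit both sugar and refreshing, because their separate effects are unresolved.
4. Weigh eight or more seedlings per treatment, compare each cultivar with its own mock, and repeat independently. Expect responders to weigh about 25% less.
5. Check any negatives for a reactive oxygen burst using Amplex Red on seedling roots.

Only cultivars that fail both tests with active peptide belong in your nonresponding group. If all nine respond, redesign the contrast before ordering libraries.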